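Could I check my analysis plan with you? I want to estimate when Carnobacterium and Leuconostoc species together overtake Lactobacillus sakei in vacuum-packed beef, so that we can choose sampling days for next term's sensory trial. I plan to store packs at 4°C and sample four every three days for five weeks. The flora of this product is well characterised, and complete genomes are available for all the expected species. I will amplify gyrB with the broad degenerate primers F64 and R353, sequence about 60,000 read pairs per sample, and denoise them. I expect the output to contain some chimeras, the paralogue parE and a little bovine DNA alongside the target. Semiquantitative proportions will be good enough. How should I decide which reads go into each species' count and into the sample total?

The obvious rule is to keep gyrB and discard everything else. That is safe for chimeras and bovine DNA, which do not measure any bacterial species. Depth is no objection either, since even a tenth of 60,000 pairs leaves 6,000, ample for a crossover between dominant organisms.

Discarding parE needs more thought. It assumes that every species is adequately represented by its gyrB reads. However, degenerate primers match each locus differently in each species, and the two paralogues compete in the same reaction. A Leuconostoc or Carnobacterium could therefore appear mainly as parE while L. sakei appears mainly as gyrB. This is a risk rather than an established result here, but it would make the crossover look late or absent, which even semiquantitative work cannot tolerate.

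Could parE be too ambiguous to count? That is unlikely, because it is normally a single-copy chromosomal gene with useful divergence between species, and the complete genomes allow both loci to be identified directly.

Could the two simply be added? A species amplifying well at both would then be counted about twice as heavily as one amplifying at only one. With slowly changing proportions, that could shift the crossover by several sampling days. Using one locus per species avoids this, though it leaves ordinary amplification bias.

The recommended plan is to remove chimeras, bovine and other nonspecific reads, then assign the remaining variants by species and locus against a reference containing both gyrB and parE. Count each species by whichever locus yields more reads across the whole experiment, and hold that choice fixed for all samples. The sample total should be the sum of those counts for all bacteria, including unexpected taxa treated in the same way. The crossover is where Carnobacterium plus Leuconostoc persistently exceeds L. sakei across replicate packs.

This should locate a clear crossover to within one or two sampling intervals, with moderate confidence. The one worthwhile precaution is to sequence a mixture of the main species in known genome proportions, confirming that the rule recovers them before the sensory dates are fixed.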